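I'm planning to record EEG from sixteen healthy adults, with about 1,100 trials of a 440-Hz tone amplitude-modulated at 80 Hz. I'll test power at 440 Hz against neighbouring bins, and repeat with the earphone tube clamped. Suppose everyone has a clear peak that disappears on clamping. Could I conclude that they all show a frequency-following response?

Electrical leakage is the usual objection, but it would survive clamping, and your peaks would not. The subtler issue is using one criterion for a response that can take several forms, since unusual positives then get rejected. With a lower tone, such as 220 Hz modulated at 40 Hz, an occasional healthy listener fails at the carrier yet responds at a sideband.

For that to mislead you, someone must lack the carrier peak. At 440 Hz modulated at 80 Hz, the carrier generally suffices in healthy adults. The evidence for that is limited, but your supposed result would establish it for all sixteen. Keep your planned test at 0.05, and report that each showed a response at 440 Hz.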